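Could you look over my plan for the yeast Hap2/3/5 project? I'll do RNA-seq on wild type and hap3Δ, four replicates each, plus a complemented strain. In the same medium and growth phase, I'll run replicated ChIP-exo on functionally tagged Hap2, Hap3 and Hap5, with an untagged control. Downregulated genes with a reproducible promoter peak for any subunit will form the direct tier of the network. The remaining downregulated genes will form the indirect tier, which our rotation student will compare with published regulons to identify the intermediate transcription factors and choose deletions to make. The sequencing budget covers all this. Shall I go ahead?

Formaldehyde captures a bound complex only where suitable groups lie close together, and it can also bury a tag among crosslinked neighbours. The washes and enzymatic steps of ChIP-exo then lose material, so weakly occupied or poorly captured sites may give no peak. Functional tags show that the proteins work, and the untagged strain helps remove false peaks, but neither tells you how many real sites were missed. Three subunits help less than it seems, because they bind as one complex and can be missed together.

That matters because the indirect tier is defined entirely by the absence of a peak. Missed direct targets would probably include respiratory genes, which also belong to the regulons of factors such as Hap1. The student could therefore find a convincing overlap and spend the rotation deleting a supposed intermediate for genes that Hap2/3/5 binds itself. The deletion might even lower their expression, apparently confirming the mistake.

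Removing Hap3 also impairs respiration, so some expression changes may reflect altered metabolism or growth. Complementation rules out stray mutations, but restores direct and indirect effects alike. Matching the medium and growth phase makes the datasets comparable, and four replicates should serve the expression analysis well, but neither makes a missing peak informative.

Go ahead with the sequencing, but treat the remaining genes as unassigned until you have made one check using the same data. Compare their promoters with those of unchanged genes for conserved CCAAT sites carrying subthreshold ChIP-exo signal or sitting at typical target positions. If these are enriched, hold the genes that have them aside as possible direct targets and give the student only the remainder. If they are not, hand over the whole set as probably indirect, and choose the deletions from there.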